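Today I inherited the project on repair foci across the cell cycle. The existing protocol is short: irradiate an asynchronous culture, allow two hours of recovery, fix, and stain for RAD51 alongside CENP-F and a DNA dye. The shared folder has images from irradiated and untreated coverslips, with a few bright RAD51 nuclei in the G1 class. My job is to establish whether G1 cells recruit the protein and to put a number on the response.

The stain tells me a cell's phase when it was fixed, but I need its phase when it was damaged. The G2 checkpoint can leak, and cells already in mitosis can finish. Each such division puts two damaged cells into my G1 class. They would be 2N and would miss EdU added just before irradiation, so tighter gating won't help. I have to prevent division in a parallel culture.

First, I'll find the lowest nocodazole concentration at which unirradiated cells pile up in mitosis with no anaphases or telophases, trying 50 ng/mL to begin with.

Then I'll prepare four sets: sham with vehicle, irradiated with vehicle, sham with drug, and irradiated with drug. Treatment starts an hour before irradiation and lasts until fixation two hours after it. Any fresh medium must contain it too, since a gap could let cells through.

Early S cells have little CENP-F, so I'll leave EdU in throughout and reject labeled nuclei. Mitotic and 4N cells go as well, because cells slipping out of arrest can look like G1.

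I'll count about 200 G1 nuclei per set in each of three experiments and record the fraction positive. For crowded foci I'll also use total focus area times mean focus intensity per nucleus. The induced response is irradiated minus sham, calculated separately for drug and vehicle.

Before interpreting it, I must see RAD51 foci in drug-treated, irradiated S/G2 cells, or nocodazole might simply be suppressing recruitment. An RPA stain will show whether G1 nuclei have resected DNA for RAD51 to bind.

Losing the response would point to inherited damage, and losing part would suggest two sources. Keeping it would support G1 recruitment without proving finished recombination. This artifact hasn't been widely characterized, so I can't predict the outcome. For now, I'll label the old images "G1 at fixation."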